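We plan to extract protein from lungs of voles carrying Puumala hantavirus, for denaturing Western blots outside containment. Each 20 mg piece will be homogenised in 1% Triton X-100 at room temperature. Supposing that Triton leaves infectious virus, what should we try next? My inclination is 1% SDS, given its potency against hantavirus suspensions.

Most people would worry about SDS unfolding the proteins, but your blots denature them anyway. My concern is that your evidence comes from an agent separated from its usual surroundings, where it is often easier to defeat. For example, the drug targocil stops staphylococci growing in broth, yet in serum even much larger doses can fail to halt the build-up of the wall polymer whose export it targets. The reason is unknown.

Virus suspension is your broth and lung is your serum, so I suspect that you would overrate SDS and call an infectious extract safe.

With hantavirus-infected cultured cells, neither harshness nor activity against free virus predicts success. They stay infectious after 30 minutes in unheated 1% SDS, while 0.5% NP-40 leaves none detectable. Tissue is untested, so try NP-40 for 30 minutes only as a candidate, adding heat since your blots permit it. Validate the whole procedure on infected lung at your highest tissue-to-buffer ratio. Remove the detergent, confirm that spiked virus can grow, and culture for at least 7–9 days before an immunostained plaque assay. Release requires uniformly negative replicates and biosafety approval.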